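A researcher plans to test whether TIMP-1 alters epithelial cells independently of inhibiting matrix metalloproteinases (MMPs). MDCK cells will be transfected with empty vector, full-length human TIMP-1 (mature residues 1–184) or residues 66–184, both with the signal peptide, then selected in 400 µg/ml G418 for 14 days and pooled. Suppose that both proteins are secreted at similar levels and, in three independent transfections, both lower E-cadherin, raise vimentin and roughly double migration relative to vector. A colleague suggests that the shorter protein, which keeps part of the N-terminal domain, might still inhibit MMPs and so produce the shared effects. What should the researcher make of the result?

The colleague's suggestion requires the remaining part of the N-terminal domain to form a working inhibitory site. That domain spans roughly the first 125 residues, so the fragment keeps about half of it, but inhibition depends on particular residues and their arrangement.

TIMP-1 inhibits an MMP by inserting a ridge into the active-site cleft. The free amino group and carbonyl of Cys1 coordinate the catalytic zinc, while Thr2 sits over the specificity pocket. Even an extra residue in front of Cys1 largely abolishes inhibition. The 66–184 protein lacks these residues altogether. It retains some contact residues around Cys70, but loses the Cys1–Cys70, Cys3–Cys99 and Cys13–Cys124 disulfides, along with much of the barrel that positions them. Meaningful inhibition is therefore very unlikely. Moreover, the two proteins are secreted at similar levels and have similar effects, so there is no large excess of fragment to compensate for a severe loss of affinity.

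The vector cells underwent the same selection, and agreement across three independently transfected pools makes a clonal accident an implausible explanation. Lower E-cadherin, higher vimentin and doubled migration together indicate a shift resembling epithelial–mesenchymal transition.

The researcher should conclude that TIMP-1 produces these changes in MDCK cells independently of MMP inhibition, and that residues 66–184 are sufficient to do so.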